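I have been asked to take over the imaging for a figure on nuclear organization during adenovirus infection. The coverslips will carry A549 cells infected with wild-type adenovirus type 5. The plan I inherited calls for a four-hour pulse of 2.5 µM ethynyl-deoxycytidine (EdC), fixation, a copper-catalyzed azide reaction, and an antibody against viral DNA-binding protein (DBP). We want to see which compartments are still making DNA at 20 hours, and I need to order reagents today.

Will the analog get into the viral DNA? I would worry in HEK293 or HER911 cells, where the virus replicates but EdC leaves its compartments close to background. There I would need vinyl-deoxyuridine and an acridine orange–tetrazine probe. These are A549 cells with replication-competent virus, though, and EdC works well in that setting.

I will order EdC and the azide and keep the pulse at 2.5 µM. As usual, an infected coverslip without EdC will define background, and I will score DBP compartments that rise above it.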